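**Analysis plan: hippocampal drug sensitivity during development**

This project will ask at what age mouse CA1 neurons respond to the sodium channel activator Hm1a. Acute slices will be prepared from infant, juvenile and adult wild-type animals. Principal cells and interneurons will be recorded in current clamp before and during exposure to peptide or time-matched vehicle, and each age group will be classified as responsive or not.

Unchanged firing during long steps will not count as insensitivity, because responsive juvenile neurons can show exactly that.

The juvenile endpoints will be synaptic spike probability, with stimulation preset to 50% success and never readjusted, and threshold during 10 ms somatic pulses. Hm1a raises the former and lowers the latter. Each effect will equal the mean change with peptide minus the mean change with vehicle.

For infants and adults, a pilot will alternate steps, brief pulses and shocks within cells, the latter two starting at 50% firing. We will retain the least demanding assay that detects the peptide.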